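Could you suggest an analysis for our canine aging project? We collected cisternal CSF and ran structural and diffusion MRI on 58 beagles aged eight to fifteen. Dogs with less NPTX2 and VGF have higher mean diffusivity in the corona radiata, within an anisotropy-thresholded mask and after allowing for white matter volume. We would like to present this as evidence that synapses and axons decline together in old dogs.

Start by measuring each dog's ventricles and intracranial volume. Roomier ventricles may both dilute proteins and inflate diffusivity by mixing fluid into tissue voxels, even with your mask and covariate.

Regress ventricular on intracranial volume, then enter the standardized residual into separate NPTX2 and VGF models, using the same dogs. Compare slopes and confidence intervals before and after. Claim independence from ventricular size only where the slope holds. Marked shrinkage leaves true atrophy and measurement effects entangled. This concern comes from limited human evidence, so let the comparison show whether it matters in beagles.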